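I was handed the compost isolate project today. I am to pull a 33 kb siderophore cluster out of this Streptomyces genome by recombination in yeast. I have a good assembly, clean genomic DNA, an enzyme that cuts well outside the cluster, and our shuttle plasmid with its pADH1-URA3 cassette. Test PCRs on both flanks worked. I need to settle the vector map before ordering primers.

Most people would first squeeze 50 bp hooks between promoter and URA3. Those can capture nothing, and that gap only accepts about 130 bp. Abandoning counter-selection for longer homology would leave me mostly empty plasmids. I'll therefore bracket the whole cassette with 1 kb arms, oriented as in the genome, and open the vector between promoter and gene. On 5-FOA, cells that rejoin the cut die, while those that swap cassette for cluster survive. This layout is only lightly tested, so I'll check each candidate's ends and middle by PCR.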